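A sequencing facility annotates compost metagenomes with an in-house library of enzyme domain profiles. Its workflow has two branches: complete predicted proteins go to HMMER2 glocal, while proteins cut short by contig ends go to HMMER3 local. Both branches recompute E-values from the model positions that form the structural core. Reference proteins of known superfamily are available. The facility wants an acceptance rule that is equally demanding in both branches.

Estimate the distribution of wrong-hit scores separately in each branch. Feed it reference proteins resembling its usual input, and collect hits to models outside each protein's superfamily.

The reason follows from how a hit arises. Program p aligns a sequence, decides whether to report it, and only then passes it on for rescoring. The observable error curve is therefore

F_p(t) = P(core E ≤ t | wrong superfamily, reported by p).

Alignment mode, score statistics and reporting all depend on p, so a shared t need not give equal rates. With N_p reported negatives, of which n_p(t) pass, estimate F_p(t) as n_p(t)/N_p. For a target rate α, take the largest t satisfying F_p(t) ≤ α.

Dropping loop penalties might seem to flatter glocal errors most. Yet HMMER3's errors usually look stronger, probably partly through prefiltering, so anticipate a t roughly 100 to 1,000 times lower. That factor is empirical and lightly tested, so verify both thresholds on withheld superfamilies.

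Finally, report n_p(t), because equal rates give unequal counts whenever N_p differs.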